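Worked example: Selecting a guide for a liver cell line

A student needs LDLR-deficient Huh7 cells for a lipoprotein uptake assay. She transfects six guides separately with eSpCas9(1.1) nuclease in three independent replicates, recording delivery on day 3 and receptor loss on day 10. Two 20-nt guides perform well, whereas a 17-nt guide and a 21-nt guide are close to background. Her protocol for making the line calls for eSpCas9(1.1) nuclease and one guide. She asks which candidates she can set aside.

She can set aside the weak ones. The deciding question is whether the screen used the same editor as the final experiment.

Nuclease rankings can mislead when guides are destined for paired nicking. A guide that does little with a high-specificity nuclease, including one with a long or short spacer, may serve well beside a partner with the corresponding D10A enzyme. In that setting, pairs are screened directly with the nickase, and no guide is rejected solely for nuclease activity or length.

Here, the protocol specifies one guide and the nuclease already tested, in the same cells. Poor cutting in the screen therefore predicts poor cutting when the line is made, and a nickase screen would add nothing to her decision.

She should subtract background from each receptor-negative fraction, divide by the transfected fraction, and rank the guides by their means. If the two leaders differ by no more than replicate variation, she takes the one with fewer predicted off-targets. She then isolates clones and confirms the knockout by sequencing and staining.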